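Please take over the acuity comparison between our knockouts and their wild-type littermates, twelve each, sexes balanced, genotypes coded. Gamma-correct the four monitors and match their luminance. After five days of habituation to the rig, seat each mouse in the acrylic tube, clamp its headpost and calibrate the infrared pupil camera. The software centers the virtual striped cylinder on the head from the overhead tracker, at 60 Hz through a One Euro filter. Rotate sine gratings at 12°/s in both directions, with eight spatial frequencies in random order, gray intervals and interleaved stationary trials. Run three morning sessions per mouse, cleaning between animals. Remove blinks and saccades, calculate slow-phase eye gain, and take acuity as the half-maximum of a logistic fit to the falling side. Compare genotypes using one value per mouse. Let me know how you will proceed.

A false acuity difference could arise if the gratings reaching the eye differed from those requested, so I started with the cylinder centering. A One Euro filter smooths position at the cost of some lag, which in a freely moving mouse could displace the cylinder and alter the effective spatial frequency. Here the headpost is clamped, so there is no head movement to lag behind, and the filter simply suppresses tracker jitter. A small fixed offset would have little effect at monitor distance and would apply to both genotypes. Any drift large enough to drive the eyes should appear in the stationary trials.

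The display also seems unlikely to mislead us. At 12°/s, a grating near the mouse's reflex limit, roughly half a cycle per degree, passes at about 6 Hz, comfortably within a 60 Hz update rate. Temporal frequency does rise with spatial frequency, so the threshold applies to this speed, but both groups face the same conditions. Gamma correction and luminance matching limit coarse brightness cues that could sustain tracking of otherwise invisible stripes.

I also considered whether a knockout with weaker eye movements could appear to see less well. Taking the half-maximum of each animal's own curve protects against that, because a uniform reduction in gain leaves the midpoint unchanged. The same reasoning covers a scaling error in camera calibration. Fitting only the falling side avoids forcing a logistic through the low-frequency rise. Random order and gray intervals keep adaptation from accumulating at particular frequencies, while testing both directions exposes directional bias or spontaneous drift.

I will go ahead as planned, with five days of habituation, three morning sessions per mouse and slow-phase gain calculated after removing blinks and saccades. Each mouse will contribute one half-maximum value, and I will decode the genotypes once those values are fixed. I am fairly confident that the risk of a misleading comparison of optokinetic acuity is low, and none of these concerns justifies a change.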